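How much of a result belongs to the days before the assay? I've been reading about rat visceral fat, in which angiotensin II suppresses a fat-handling gene in culture. Fast the donor and the response vanishes, probably because a relay protein runs low, though the dishes are treated identically.

Then there are mouse melanoma cells, which make poorer tumours once they have grown crowded and black, probably through maturing into a slower-growing state. They still score as alive. Both preparations retain something of their earlier circumstances that routine checks miss.

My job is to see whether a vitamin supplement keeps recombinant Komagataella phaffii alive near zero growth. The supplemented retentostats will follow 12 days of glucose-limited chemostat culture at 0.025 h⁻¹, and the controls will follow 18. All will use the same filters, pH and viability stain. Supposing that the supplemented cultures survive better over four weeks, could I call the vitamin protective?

My groups would differ in their past as well as their treatment, and a past can go on acting after conditions are equalised. The controls' extra six days sit where fasting and crowding sit in my reading. In this yeast, that extension can itself lower viability and nearly double maintenance. An inert supplement could therefore look protective.

I couldn't make the claim. Slow chemostat duration can change how cells cope with near-zero growth, even at nominal steady state. The evidence is narrow and the mechanism unknown, so I can't subtract a correction. I'll give both groups 12 days, about seven volume changes, counting inoculation back from the switch and confirming steady state. If equipment is busy, I'll start later. Only runs of matched duration will enter the survival comparison.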